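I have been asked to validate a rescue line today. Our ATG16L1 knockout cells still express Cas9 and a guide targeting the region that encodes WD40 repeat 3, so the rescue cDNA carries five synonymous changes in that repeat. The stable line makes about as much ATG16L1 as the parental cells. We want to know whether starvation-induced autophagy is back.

Normally I would use one starvation endpoint, although that can miss delays and basal defects. Those matter when the whole WD40 domain is removed. Losing one repeat is worse, nearly abolishing lipidation and potentially FIP200 binding despite an intact binding site. Reports vary between labs, so I would check any deletion myself.

These changes are synonymous, however, so the protein is wild type. I will starve parental, knockout and rescued cells for two hours, subtract loading-normalized LC3-II without bafilomycin from that with it, and accept parental-level flux as rescue.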